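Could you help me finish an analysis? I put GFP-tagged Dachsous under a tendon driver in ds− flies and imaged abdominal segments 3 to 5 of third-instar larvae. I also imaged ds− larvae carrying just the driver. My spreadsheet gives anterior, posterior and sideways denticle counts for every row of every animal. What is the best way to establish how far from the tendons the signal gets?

Outlying denticle rows can differ from their mutant baseline even when Dachsous–Fat bridges cannot form, so your present comparison could overstate the distance. Cross that same tagged construct and driver into ft− animals, and collect driver-only ft− larvae as their reference, because your ds− reference has a different starting pattern. Score each row per larva as (anterior − posterior)/total. Subtract the matching reference from each expressing group, then test directly whether the ds− shift toward the tendon exceeds the ft− shift. Report the farthest distance that passes, provided the intervening cells respond too.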